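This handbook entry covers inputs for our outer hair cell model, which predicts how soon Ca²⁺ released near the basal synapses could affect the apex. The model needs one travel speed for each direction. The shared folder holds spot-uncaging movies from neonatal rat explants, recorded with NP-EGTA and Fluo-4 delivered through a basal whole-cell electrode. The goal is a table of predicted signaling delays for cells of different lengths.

1. Collect new speeds from intact, ester-loaded cells. Whole-cell loading can roughly triple delays and invent a directional preference, probably because the electrode continually supplies chelator. The model would inherit both errors despite the known concentrations.
2. Dilute 4 mM DMSO stocks of NP-EGTA AM and Fluo-4 AM freshly to 20 µM each in DMEM. Include 250 µM sulfinpyrazone to help retain dye.
3. Allow 40 minutes at 37°C for uptake, wash three times with L-15, and image immediately at room temperature.
4. Illuminate either end with a 5 µm UV spot. Extend the pulse from about 5 ms only until the far end responds, because saturation distorts timing.
5. Normalize pixels to their preflash means as (F − F₀)/F₀, then regress distance on half-rise time to obtain speed. Match batches and amplitudes across directions, because loading varies.
6. Tabulate delay as length divided by speed, staying within measured distances because diffusive spread has no fixed speed.
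7. Run the model with equal speeds too. Evidence on small true asymmetries is thin, so flag predictions that depend on one.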